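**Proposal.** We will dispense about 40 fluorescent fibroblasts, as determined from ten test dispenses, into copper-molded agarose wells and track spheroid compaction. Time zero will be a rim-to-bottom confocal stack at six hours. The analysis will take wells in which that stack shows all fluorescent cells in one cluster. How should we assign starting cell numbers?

**Review.** Using an input count for a collected product can mislead when the material crosses a rough surface, since some may be caught along the way. Demolding can leave agarose walls rough enough to strand as many as half the cells for days, making the seeded number an overestimate.

That error requires cells to be sitting outside the aggregate. Your time-zero images span the entire wall, and every analyzed well will have all its cells in the cluster. In those wells, what was delivered is what was collected.

Use the ordinary method. Assign the mean of the test dispenses as the starting number, and give its standard deviation. No correction for wall losses is needed.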